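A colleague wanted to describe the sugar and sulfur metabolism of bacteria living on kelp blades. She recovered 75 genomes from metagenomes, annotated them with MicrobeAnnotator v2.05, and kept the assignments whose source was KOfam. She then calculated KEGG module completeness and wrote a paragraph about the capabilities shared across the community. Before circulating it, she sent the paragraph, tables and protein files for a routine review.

Each assignment in these tables began as a match between a protein and a profile built from known members of a KO. Normally a bit score threshold decides whether the match counts. When a profile has too few sequences to have a threshold, this version of MicrobeAnnotator counts any match and still labels it KOfam. Her source filter therefore left the least reliable calls in place, and some shared capabilities may be artifacts.

The main revision is to deal with those calls. She should consult the profile metadata of the release she searched, extract every KO without a numeric threshold, and drop those KOs from all 75 genomes. If one matters to her account, she can score the profile's source sequences against it and readmit hits that equal or exceed the lowest score. Anvi'o's stray-KO option provides this, and she should expect very few calls to return. An e-value filter is no substitute, because relatives with different functions can pass it. Without rescoring, dependent modules should be reported as unassessed.

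For the remaining profiles, she should retain hits that meet their thresholds and then look for divergent homologs, which are likely in little-known marine lineages. This requires unfiltered results, so she may have to repeat the search. For every protein still unannotated, she should gather hits with an e-value no greater than 1e-5 and at least half the threshold score. The protein receives a KO only if all gathered hits agree.

She should then recompute completeness, taking the accepted hit with the smallest e-value for each protein, and compare the original, cleaned and rescued tables. Short modules that are surprisingly complete in unrelated families need tracing to their hits. Because rescue has only computational support and may pick up enzymes acting on similar sugars, her central claims also need reference alignments, conserved domains and gene context behind them.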